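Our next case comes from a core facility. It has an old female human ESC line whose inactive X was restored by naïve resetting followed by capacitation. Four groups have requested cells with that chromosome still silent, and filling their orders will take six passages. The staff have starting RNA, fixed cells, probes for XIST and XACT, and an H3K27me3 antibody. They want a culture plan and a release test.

Would you put these cells in E8? You might object that old E8 cultures are notorious for erosion, the gradual loss of X silencing. They are, and yet E8 is the better choice for this short expansion. The tempting alternative, XAF, supplies XAV939, Activin A and FGF2, so it prolongs capacitation's Wnt blockade. Despite that, a culture can lose its XIST altogether in under two months. In E8, expression tends to last through that window.

The staff should reserve early vials, expand in E8, watch XIST by qPCR and ship as soon as they can.

Now, what earns a batch its release? They should see XIST clouds sitting on H3K27me3 domains in nearly as many nuclei as at the start. Losing both is the sign of erosion. XACT from both chromosomes supports that verdict but cannot deliver it, since some recently inactivated chromosomes go on expressing XACT.

I should add that this is not established across lines. The facility can check by dividing one batch between the media and counting eroded nuclei over time.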